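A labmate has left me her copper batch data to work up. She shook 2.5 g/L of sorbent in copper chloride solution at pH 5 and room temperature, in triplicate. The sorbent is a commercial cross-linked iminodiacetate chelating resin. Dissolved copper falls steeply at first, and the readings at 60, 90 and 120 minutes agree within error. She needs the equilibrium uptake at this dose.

I will average the last three readings and calculate uptake in the ordinary way, as q = (C₀ − Cₑ)V/m. Here C₀ is the starting concentration, Cₑ is the plateau concentration, V is the solution volume and m is the initial dry resin mass. I will do this for each flask and give her the mean and standard deviation.

A short test can mislead when the sorbent changes in the liquid and lets go of weakly held metal. ZIF-8, for instance, can end up holding a fifth to a quarter less copper than it did at half an hour, even in excess. Accounts of that vary among laboratories, so anyone using it should check with a day-long series and diffraction.

Her material, though, is a cross-linked chelating resin. It binds copper strongly and stays intact in these mild conditions, so there is no framework collapse to drive release. Her level readings are what I would expect at equilibrium, and no extra experiments are needed. I will send the value with its dose, pH, starting concentration and contact time.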